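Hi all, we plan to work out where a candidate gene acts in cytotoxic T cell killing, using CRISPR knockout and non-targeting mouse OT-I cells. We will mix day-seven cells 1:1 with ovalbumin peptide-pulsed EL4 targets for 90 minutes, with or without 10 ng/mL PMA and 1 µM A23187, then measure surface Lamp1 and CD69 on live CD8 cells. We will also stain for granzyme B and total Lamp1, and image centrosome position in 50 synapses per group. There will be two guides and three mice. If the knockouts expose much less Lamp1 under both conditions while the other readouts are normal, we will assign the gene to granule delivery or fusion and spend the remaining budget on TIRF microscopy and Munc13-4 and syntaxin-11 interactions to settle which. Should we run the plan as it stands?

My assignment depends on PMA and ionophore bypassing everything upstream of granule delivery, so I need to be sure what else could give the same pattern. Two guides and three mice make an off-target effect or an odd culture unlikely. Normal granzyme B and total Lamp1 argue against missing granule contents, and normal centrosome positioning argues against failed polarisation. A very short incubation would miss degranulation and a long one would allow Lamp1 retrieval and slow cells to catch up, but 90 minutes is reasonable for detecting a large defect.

Do all those readouts describe the same cells? Lamp1 is measured across the whole population, whereas the 50 synapses are chosen from cells that managed to attach. If few knockouts held on to a target, I could still find 50 normal examples. That would be harmless if the drugs made attachment unnecessary, but I have only assumed that they do.

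Nothing in my plan warns me otherwise, and the correction comes from a limited set of experimental results. PMA and ionophore alone can give strong CD69 but only modest degranulation, with robust secretion still needing integrin-dependent target contact. Losing an integrin linker such as talin can suppress Lamp1 despite the drugs while sparing centrosome polarisation. Labs differ on how much the drugs achieve alone, so I need to check that in my cultures.

I will not run the plan unchanged. I will mix differently labelled T cells and EL4 targets 1:1, with and without drugs, and count by flow the fraction of all T cells in conjugates. I will also add wells with drugs but no targets. Poor conjugation, or loss of only the extra Lamp1 elicited by targets, will send me to integrin function. The TIRF and interaction budget waits until contact proves intact.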